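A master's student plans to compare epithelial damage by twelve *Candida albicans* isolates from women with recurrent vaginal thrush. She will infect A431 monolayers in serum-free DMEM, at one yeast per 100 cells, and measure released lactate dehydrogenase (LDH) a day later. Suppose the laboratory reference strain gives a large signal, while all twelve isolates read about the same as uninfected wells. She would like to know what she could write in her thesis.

**1. Would the working control justify calling the isolates harmless?**

No. An unusually vigorous strain cannot demonstrate that weak ones are detectable. Vaginal isolates can also fail to make full hyphae in shaken, serum-free DMEM, even though the reference makes them. Poor filamentation could explain her readings, but so could weak damage falling below detection at this dose.

**2. Which conditions offer a workable starting point?**

Most such isolates filament in buffered RPMI-1640. Provided her cells tolerate it, she should infect confluent, overnight-starved monolayers at 1:100 in RPMI lacking serum and phenol red, and measure LDH after 24 hours. Most isolates should give about a tenth to a third of the reference's damage.

**3. How should she choose her final conditions?**

RPMI's advantage for damage is unproven, so she should test four to six isolates and the reference in both media, at 1:100 and a higher dose, with uninfected and full-lysis controls for each medium. If the higher dose rescues DMEM without saturating the reference, she can keep it. If only RPMI reveals damage, she should switch.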